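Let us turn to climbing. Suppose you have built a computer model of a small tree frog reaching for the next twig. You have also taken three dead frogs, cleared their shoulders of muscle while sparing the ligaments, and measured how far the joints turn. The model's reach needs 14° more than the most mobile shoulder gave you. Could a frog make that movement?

It might. A few delicate dissections do not fix the limits of life. Salamander hips can exceed such measurements by around twenty degrees just in walking, and individuals can differ by twice as much. That evidence is slender, and it supplies no allowance for frogs.

So measure how far each shoulder outruns the other two. If your model's excess is similar, and its bones stay articulated without overlapping, retain the reach and run it with measured and looser limits. Then judge it against X-ray video of living frogs climbing.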